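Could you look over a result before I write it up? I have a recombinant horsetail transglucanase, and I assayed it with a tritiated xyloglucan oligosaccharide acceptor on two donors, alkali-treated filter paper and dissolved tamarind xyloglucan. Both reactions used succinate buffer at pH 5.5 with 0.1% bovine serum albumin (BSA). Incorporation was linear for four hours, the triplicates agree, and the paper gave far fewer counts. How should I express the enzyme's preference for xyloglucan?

Hold off on calling it a preference. At 0.1% BSA, activity on paper can be strongly suppressed, probably because the enzyme sticks to fibres and reaches few chains. That bias can coexist with linear rates and tight triplicates. About 3% BSA can lift the paper rate considerably while barely moving the soluble one.

1. Assay both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA. Keep the temperature constant and apply 20 µl of mix per 20 mg of paper.
2. At each concentration, leave enzyme on paper overnight in a humid box, without acceptor. Elute in buffer for about six hours and assay the eluate on xyloglucan.
3. Calculate recovery as eluted activity divided by the activity of identically handled enzyme that never touched paper. Recovery rising with BSA supports adsorption.
4. Report the donor ratio at the lowest concentration giving near-maximal paper activity, stating the BSA level, temperature and alkali treatment.

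The 3% guide rests on one enzyme, so trust your own curve. If the ratio is still changing with BSA, it cannot be read as preference.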